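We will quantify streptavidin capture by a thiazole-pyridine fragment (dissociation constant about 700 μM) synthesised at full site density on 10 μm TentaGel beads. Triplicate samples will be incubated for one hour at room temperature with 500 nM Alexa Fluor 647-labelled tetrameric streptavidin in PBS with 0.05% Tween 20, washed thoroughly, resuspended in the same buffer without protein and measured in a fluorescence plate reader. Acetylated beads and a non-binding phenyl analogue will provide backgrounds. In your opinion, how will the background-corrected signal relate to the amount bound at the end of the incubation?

Let's ask what a wash-and-read assay relies on. It was built for tight complexes, such as antibody and antigen, that outlast the washing. A 700 µM interaction looks hopeless by that standard. With a rough association rate of a million per molar per second, one contact lasts about a millisecond, so an isolated complex would vanish in the first rinse.

But our material has another way of holding on. Fully loaded TentaGel carries roughly 0.2 to 0.3 mmol per gram, which puts ligand at tens of millimolar in the swollen bead, on flexible PEG chains. That is perhaps fifty to a hundred times the dissociation constant. Streptavidin has four pockets, so when one lets go, others are likely to be holding, and the empty one quickly refills. Even a fully released tetramer is surrounded by ligand and will usually be recaptured before it diffuses away. For washing to ruin the measurement, escape would have to occur within minutes. Multiple attachment and rebinding together can plausibly stretch it to hours, although we can't calculate an exact lifetime. Any slow release after the final resuspension also leaves the dye in the well, where the reader still largely counts it.

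We also rely on fluorescence being proportional to protein. Crowded dye can self-quench, and beads scatter and settle, but with modest labelling and equal, well-mixed bead amounts, these should mainly affect calibration. Bead autofluorescence is low in the far red, and our backgrounds account for it.

We should therefore expect a clear corrected signal that roughly tracks the amount bound at the end of incubation, with most of that protein surviving ordinary washing. Comparing a few wash counts would quantify any loss. The signal measures multivalent capture at this site density, so we shouldn't convert it into a monovalent affinity or expect the same retention on sparsely loaded beads.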